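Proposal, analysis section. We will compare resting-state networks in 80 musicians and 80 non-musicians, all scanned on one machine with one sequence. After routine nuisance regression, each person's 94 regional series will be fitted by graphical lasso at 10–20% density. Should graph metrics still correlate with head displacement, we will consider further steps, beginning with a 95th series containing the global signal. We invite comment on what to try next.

Review. Acquisition differences are the customary objection to a group comparison, and the single machine and sequence answer it.

My concern is that the fallback borrows a rule from unpenalised statistics, namely that conditioning on a variable equals regressing it out. Once estimates are shrunk, the rule is no longer guaranteed, and the variable may be granted too little influence to correct anything.

Possibly for this reason, a global node leaves motion's relationships with graph metrics where they were. The applicants would see no improvement and might decide that global signal removal is useless for their data, abandoning a helpful step without ever having taken it.

They should expect to need a fallback, since graphical lasso shows prominent motion effects at about 5–25% density and few only at higher densities. The next step should be to regress the global signal from all 94 series and estimate the networks from what remains, which does reduce those effects. This can come before or after temporal filtering. As the evidence is confined to young adults and regression can distort group differences, I ask them to retain both versions and compare their correlations between metrics and displacement at each density, using a paired bootstrap over participants.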